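When collagen mixed with iodixanol stays liquid, it is easy to blame a bad batch of collagen. In fact the iodixanol, included only to make the gel optically match its cells, stops fibrils from assembling. It does so well below the concentration needed for clear imaging.

A yeast culture that is slow to start at neutral pH invites a similar misreading. The citrate-phosphate holding that pH can itself prolong the lag, for reasons unknown, and weaker buffering allows normal growth. These cases share a pattern: an abundant supporting ingredient obstructs the work.

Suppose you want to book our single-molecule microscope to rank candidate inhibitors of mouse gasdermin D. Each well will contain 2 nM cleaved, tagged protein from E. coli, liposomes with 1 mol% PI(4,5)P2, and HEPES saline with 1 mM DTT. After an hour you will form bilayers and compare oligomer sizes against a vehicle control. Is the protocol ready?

We would ask what is present in bulk in every well, since a vehicle control cannot expose its effects. Like the iodixanol and the yeast buffer, DTT is there only to help, and it exceeds your protein 500,000-fold. If it is already keeping protein off the membrane, your compounds have little left to inhibit, and you could miss good ones while sizing a few survivors.

This can happen to nanomolar gasdermin D with 1 mM DTT, TCEP or 2-mercaptoethanol. Experience differs between groups, so please book a pilot first. Unlike the yeast buffer, reductant has no established safe lower dose. Remove it from dilution and incubation buffers, and calculate carryover from both protein and caspase stocks. Run that sample beside one with 1 mM DTT and one with uncleaved protein, both of which should give fewer spots. Check also for S-acylation by hydroxylamine-dependent capture, because bacterial expression doesn't guarantee free cysteines. In the screen itself, score spots per area before oligomer size.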